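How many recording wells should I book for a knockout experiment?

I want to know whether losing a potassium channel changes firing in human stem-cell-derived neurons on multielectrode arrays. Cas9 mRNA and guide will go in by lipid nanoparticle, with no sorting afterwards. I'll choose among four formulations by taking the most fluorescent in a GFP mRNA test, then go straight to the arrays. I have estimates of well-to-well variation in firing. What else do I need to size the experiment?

You need to know how much editing you will get. Your arrays will record a mixture of edited and unedited neurons, so poor editing could hide a real effect of the channel, and your well count depends on the effect you expect to see.

The GFP test can't supply that number, and it may even select the wrong particle. With this kind of neuron, a severalfold lead in fluorescence can go along with less than half the editing of a dimmer competitor. Why is unresolved, as is how common it is. Sequencing only your brightest candidate wouldn't reveal that you had passed over a better one.

Before booking, do this in ordinary culture plates.

1. Run your GFP test to see that delivery works and whether anything visibly harms the neurons. Keep the weaker signals in contention.
2. Make up all four formulations with Cas9 mRNA and the same chemically modified guide against your channel, using equal masses of the two RNAs.
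3. Dose three wells per formulation identically. You can use 125 ng of combined RNA for 20,000 cells in 100 µL.
4. At two weeks, record survival and sequence the target in all twelve wells. Insertions and deletions appear slowly in neurons and are still rising at four days, so an early sample would give you too low a figure for planning.
5. Identify the best editor that leaves enough healthy neurons to record from.
6. Before ordering for the full experiment, see that it still wins with a fresh preparation on a new batch of neurons.

Then do your power calculation using your firing variability and the smallest change you want to detect in a culture edited to that extent. Remember that not every edit abolishes channel function. Book the wells on that basis, and treat them with the formulation that won on editing.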